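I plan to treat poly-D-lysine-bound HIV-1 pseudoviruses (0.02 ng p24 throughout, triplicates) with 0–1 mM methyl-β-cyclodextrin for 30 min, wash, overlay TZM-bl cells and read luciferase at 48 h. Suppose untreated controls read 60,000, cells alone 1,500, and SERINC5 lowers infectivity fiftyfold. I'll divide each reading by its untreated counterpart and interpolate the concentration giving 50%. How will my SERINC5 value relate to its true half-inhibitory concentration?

Let's follow the light into the ratio. Our control reads 60,000, of which 1,500 comes from the cells and 58,500 from infection. SERINC5 cuts the infection part fiftyfold to 1,170, so its untreated wells read about 2,670.

Could background really hide the response? Cyclodextrin can remove only the viral part, and washing away the drug should leave the cells' contribution intact. When we truly halve SERINC5 infectivity, we read 585 plus 1,500, or 2,085, which is 78% of untreated. When we abolish infection, we still read 1,500 out of 2,670, or 56%. For the control virus, the same floor is only 2.5%, so its midpoint barely moves.

So we won't get a SERINC5 value at all: the curve flattens above 50%, and any crossing would reflect noise or cell loss. We would report “greater than 1 mM” and infer resistance even if both viruses were equally sensitive.

We should subtract the cells-alone reading from both treated and untreated wells before dividing, then fit the curve. Since the true midpoint sits only 585 counts above background, we should also raise the input, perhaps tenfold for both viruses, checking that the control remains linear.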